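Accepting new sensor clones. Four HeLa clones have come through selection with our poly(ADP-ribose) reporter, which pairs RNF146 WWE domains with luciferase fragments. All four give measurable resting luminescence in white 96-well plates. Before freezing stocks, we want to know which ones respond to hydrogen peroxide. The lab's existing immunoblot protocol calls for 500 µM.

1. Do not use 500 µM. Luminescence typically increases over 12.5–50 µM and is suppressed higher up, so good clones could appear dead.
2. Apply a twofold series spanning about 3–200 µM for 30 minutes, because HeLa's window may differ.
3. Include matched nonbinding R163A cells, which reveal effects on luciferase itself.
4. Calculate each line's treated-to-vehicle ratio of mean luminescence. A sensor-only increase indicates polymer, whereas a shared drop indicates interference.
5. Judge clones at a dose below the peak, where light still tracks the polymer.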